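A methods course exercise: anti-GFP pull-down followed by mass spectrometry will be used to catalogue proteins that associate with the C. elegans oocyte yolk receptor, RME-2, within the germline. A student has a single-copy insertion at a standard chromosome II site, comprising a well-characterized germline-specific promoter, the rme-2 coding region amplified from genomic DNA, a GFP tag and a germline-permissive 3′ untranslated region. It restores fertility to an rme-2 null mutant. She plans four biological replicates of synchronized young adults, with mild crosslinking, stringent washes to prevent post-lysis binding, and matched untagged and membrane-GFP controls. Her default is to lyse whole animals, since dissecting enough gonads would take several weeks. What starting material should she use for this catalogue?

Whole animals will work if the tagged receptor is only in the germline and keeps the partners it had there, so let's start with where it gets made. The promoter is germline-specific and the untranslated region permits germline expression. The genomic coding region does bring introns, which can contain enhancers, and neighbouring sequence can influence an insertion. Still, this is a single copy at a standard site, and rme-2 is itself an oocyte gene, so I'd expect germline expression. Rescue shows that the fusion works there, though it can't show that it is absent elsewhere.

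That gap matters because any receptor made in, say, the intestine would be crosslinked to real intestinal partners. Those would survive the washes and be enriched over both controls. The risk seems small, but the GFP lets her check it in an afternoon.

Once made, the receptor passes through the secretory pathway, reaches the oocyte surface and recycles through endosomes. It is anchored in the membrane, so I wouldn't expect much export to other tissues. It will bind yolk made in the intestine, but that encounter happens at the oocyte and belongs in the catalogue.

After fertilization, though, the remaining receptor goes into embryos, where it is internalized and degraded. Embryos in the uterus could therefore contribute partners from outside the gonad. Synchronized young adults should carry few, provided she harvests promptly.

Then comes lysis, when the receptor meets proteins from every tissue. Crosslinking beforehand and washing stringently address new binding, while the untagged and membrane-GFP controls cover bead, tag and general membrane background. Dissection would reduce that background further, but it would cost weeks and give much less material for recovering weak partners.

She should use whole young adults as planned, harvested as the first embryos appear. Before growing the large cultures, she should image the line at that stage beside untagged animals, allowing for gut autofluorescence, to confirm that there is no somatic GFP. Only a real somatic signal would justify dissecting gonads.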